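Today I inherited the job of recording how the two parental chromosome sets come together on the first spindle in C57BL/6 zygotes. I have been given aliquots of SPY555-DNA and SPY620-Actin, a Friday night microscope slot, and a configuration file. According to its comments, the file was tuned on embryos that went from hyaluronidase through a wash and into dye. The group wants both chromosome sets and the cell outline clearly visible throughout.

Hyaluronidase clears the cumulus, so those embryos still had their zonae. My instinct says that a porous shell shouldn't matter to such little molecules, but stripping it is said to improve zygote staining a great deal. I need that signal, and I would rather not get it from laser power that might stall mitosis.

I'll therefore use acid Tyrode's, watching a few embryos at a time until the zona just vanishes, followed immediately by several gentle KSOM washes. Next come 90 minutes in 500 µL KSOM (DNA probe 1:1,000, actin probe 1:2,000, no oil, 37°C, humidified 5% CO₂). I'll wash and mount with both at 1:1,500 and put the oil on afterward.

That means I can't trust the configuration file. Brighter chromosomes could saturate into one blob, so I'll retune on spare stripped zygotes and leave room for condensation.

How much will I gain? With only one lab's impression to go on, I'll stain intact siblings too and take the ratio of background-subtracted intensities at the same unsaturated settings. I also need unstained embryos, stripped and intact, to check cleavage timing.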